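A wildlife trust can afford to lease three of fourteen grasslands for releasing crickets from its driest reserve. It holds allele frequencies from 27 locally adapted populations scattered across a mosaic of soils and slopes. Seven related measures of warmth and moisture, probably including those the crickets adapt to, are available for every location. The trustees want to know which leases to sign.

Choose the leases by geometric genomic offset, using effects stacked from one latent factor mixed model per standardized variable. The reason follows from how the frequencies arise.

Selection and ancestry give approximately Y = XBᵀ + UVᵀ + E, where Y holds centered frequencies, X environments, B effects, UVᵀ population structure and E noise. An environmental move d therefore calls for frequency changes Bd. Averaging their squares over L SNPs gives the offset, dᵀBᵀBd/L.

Now B must be estimated. Ignoring structure, jointly fitted coefficients have error covariance near σ²R⁻¹/n, for residual variance σ², predictor correlation matrix R and n populations. This adds roughly σ²dᵀR⁻¹d/n to each offset. Strong correlations and small n make that addition large and uneven, which can reorder the grasslands.

Single-variable fits never invert R. They count shared effects repeatedly, but that often costs less when the drivers are included. Use their coefficients as B's columns, retain all of BᵀB, and shortlist the three lowest offsets.

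This advantage lacks field validation, so before signing, check whether the shortlist survives dropping each population.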